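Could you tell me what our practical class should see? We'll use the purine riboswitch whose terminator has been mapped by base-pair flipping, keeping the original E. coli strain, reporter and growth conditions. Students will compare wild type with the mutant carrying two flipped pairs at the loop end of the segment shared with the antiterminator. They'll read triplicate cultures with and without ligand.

You're altering a strand that serves two structures, so I first asked whether disabling one might disable both. With this switch that can happen. Flips leave pairing, GC content and the U-tract unchanged, yet enough of them make the terminator leak, for reasons nobody has established. A mutant meant to be off then comes out on.

That damage requires flips to accumulate, however, to four or more at the loop end. You have two, which is enough to defeat the antiterminator while leaving termination working. I wouldn't carry those numbers over to another terminator, but yours is the very switch and host to which they apply.

Run the class as planned. The wild type should respond to ligand, and the mutant should stay dim in both conditions, which students can read as loss of antitermination.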